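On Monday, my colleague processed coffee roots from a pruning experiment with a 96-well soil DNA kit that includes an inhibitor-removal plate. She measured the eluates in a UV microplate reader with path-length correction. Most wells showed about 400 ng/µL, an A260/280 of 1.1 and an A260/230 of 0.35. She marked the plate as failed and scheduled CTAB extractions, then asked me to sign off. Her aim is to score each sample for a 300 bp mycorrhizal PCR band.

I would hold off on re-extraction. Like any spectrophotometer, a plate reader measures ultraviolet absorption, which does not tell her whether Taq will be inhibited. Root DNA that has passed through inhibitor removal can amplify with these ratios, whereas CTAB might improve the numbers and still give empty lanes. She should dilute several wells twentyfold, to a nominal 20 ng/µL, and test 2 µL per 25 µL reaction. Although the readings are probably inflated, this multicopy target needs little DNA. Distinct bands of the expected size, with a blank no-template control, justify using the plate.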